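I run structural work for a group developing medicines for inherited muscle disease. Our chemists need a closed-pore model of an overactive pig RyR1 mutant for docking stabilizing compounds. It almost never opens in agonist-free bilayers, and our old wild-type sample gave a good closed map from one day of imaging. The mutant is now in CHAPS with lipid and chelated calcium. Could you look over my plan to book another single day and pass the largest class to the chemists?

Before booking, compare mutant and wild type in bilayers with 2 mM ATP at 40 nM free calcium. If the mutant is much more active, your largest class may well be open. The CHAPS preparation can act as an activator, too weak to open wild type but strong enough to tip a channel whose closed state is already destabilized. Resting recordings miss this because neither channel is being pushed, and your old map shows only that wild type resists the push.

Next, prepare fresh wild type alongside the mutant, keeping detergent, buffer, grid support and processing identical. Without that control, you cannot attribute a population shift to the mutation.

Collect a pilot of each and classify it. Judge every class by its inner helices and gate radius, because a cytosolic region that looks only partly shifted can sit above an open pore.

Then calculate the micrographs required as N/(p × f), where N is the target particle count, p is usable particles per micrograph and f is the closed fraction. For example, a target of 80,000 at 40 per micrograph takes 10,000 micrographs if only a fifth are closed. Allow extra, since the mutant may resolve less well.

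If no usable closed class appears, try a modulator such as calcium-free calmodulin in both samples. It can make both states accessible, and it may shift mutant and wild type in different directions. Tell the chemists if their model has it bound.

Compare closed mutant with closed wild type, and open with open. The changes most useful for docking may be in the minority closed class.

Finally, check that the samples rank alike by open fraction and stimulated activity, without treating the fractions as physiological open probabilities. This advice rests on limited evidence, detergent is only the probable cause, and some disease mutants stay closed. Let your pilot decide the booking.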